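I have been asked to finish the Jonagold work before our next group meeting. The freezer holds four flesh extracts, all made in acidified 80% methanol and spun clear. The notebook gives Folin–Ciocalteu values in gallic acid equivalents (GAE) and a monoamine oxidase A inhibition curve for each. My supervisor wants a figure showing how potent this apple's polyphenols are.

Simply refitting those curves would give me whole-extract potency. Apple thaumatin-like protein can survive this solvent, probably because it is very stable and tissue water dilutes the methanol. The protein fraction inhibits this enzyme too, so I need to find and separate it before crediting polyphenols.

I will start with reducing 15% SDS-PAGE, loading the equivalent of 20–35 mg of flesh and using sample buffer as my control. Coomassie should reveal a major band near 33 kDa, despite a predicted mass of about 26 kDa. Establishing its identity would take mass spectrometry. I will also repeat the Folin readings and measure protein by Bradford, checking against band intensity because polyphenols interfere.

The separation matters most. I will apply 1 mL to a 120 mL Superdex 75 column, running 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl at 1 mL/min and watching 280 nm. Protein should arrive near 0.6 column volumes. Polyphenols adsorb, so I must wait for pools near 0.9 and 1.3 volumes. Injecting 1 mL of 1 M NaOH should free a final pool, which I will neutralise quickly because alkali damages phenolics.

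Next I will verify by gel that those pools have lost the band and determine their GAE afresh. I will assay crude extract, protein and each pool against matched buffer blanks, plotting protein in protein units and polyphenols in GAE.

I can estimate the protein's share as crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50, with the IC50s in µM GAE and µM protein respectively. That assumes additivity, which may fail, so my figure will show the measured effect of removing protein.

The evidence behind this is in vitro and limited to one cultivar, making my own checks essential. I must also say that bound polyphenols could contribute to the protein fraction's activity.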